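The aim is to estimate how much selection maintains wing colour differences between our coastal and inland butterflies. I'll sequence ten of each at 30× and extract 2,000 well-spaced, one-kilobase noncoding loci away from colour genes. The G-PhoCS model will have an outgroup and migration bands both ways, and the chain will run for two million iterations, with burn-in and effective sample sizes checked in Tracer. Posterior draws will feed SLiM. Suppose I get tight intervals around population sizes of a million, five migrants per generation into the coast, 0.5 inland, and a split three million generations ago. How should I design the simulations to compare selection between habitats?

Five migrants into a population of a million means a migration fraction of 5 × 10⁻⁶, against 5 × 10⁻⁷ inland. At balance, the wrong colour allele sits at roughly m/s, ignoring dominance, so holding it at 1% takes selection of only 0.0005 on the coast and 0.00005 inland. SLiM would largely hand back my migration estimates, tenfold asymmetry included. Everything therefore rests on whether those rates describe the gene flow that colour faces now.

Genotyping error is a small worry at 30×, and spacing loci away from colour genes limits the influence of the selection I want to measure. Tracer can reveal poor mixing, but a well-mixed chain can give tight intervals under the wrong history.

Even if the model is right, how much information about direction do these data hold? With several migrants per generation, neutral differentiation should be only a few percent. Most variation will be shared whichever way the butterflies moved, so equal or reversed flow might fit nearly as well. A chain could stay near one explanation and look precise without visiting the others. I can't tell from one run whether that has happened, yet my whole comparison depends on it.

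I'll therefore run at least three chains with different seeds and dispersed starting rates, and show each separately. For SLiM, I'll take the result to mean high gene flow of uncertain size and direction. The simulations will cover the fitted asymmetry, equal exchange and the reverse across a wide range of rates, with each habitat's selection fitted to the colour frequencies. If the ordering of selection flips with the migration scenario, I'll report that these data cannot say which habitat selects more strongly.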